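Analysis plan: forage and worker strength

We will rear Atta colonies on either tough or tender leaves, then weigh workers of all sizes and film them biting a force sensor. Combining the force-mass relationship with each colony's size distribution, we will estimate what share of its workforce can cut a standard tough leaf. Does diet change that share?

We will correct forces for jaw angle under competing models, because larger leaf-cutters can bite sensors at narrower angles, and either ignoring this or trusting one correction could bias the exponent. The models will have a common optimum angle, size-class optima, or a common optimum with size-varying stress or curve shape. Forces, standardised for alignment, leverage and bite position, will be divided by their modelled fraction of peak and refitted against mass. Unless exponents agree or withheld bites clearly favour one model peaking within sampled angles, we will carry the whole exponent range into the diet comparison.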